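Dear colleague in training,

Food analysts naturally suppose that an antibody test which finds most of the egg in a heavily spiked biscuit will find the same share of a trace. For unknown reasons it can find much less, so the borrowed correction clears food that should fail.

Microscopists meet something similar when software trained on chick membranes and eyes traces fluorescent skin vessels. It can draw one broad vessel as a mesh, inflating branch counts, possibly because the width is unfamiliar. In each case, a calibration is trusted beyond the samples that produced it.

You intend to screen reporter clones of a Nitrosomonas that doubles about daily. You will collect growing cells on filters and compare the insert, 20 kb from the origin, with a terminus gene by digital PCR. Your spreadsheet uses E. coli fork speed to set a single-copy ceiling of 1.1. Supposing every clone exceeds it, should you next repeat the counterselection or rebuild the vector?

Before either, ask where that ceiling was calibrated. An imported rate makes a new organism look like the old one on paper. Fast E. coli forks correspond to the spiked biscuit and the training photographs, although only the reasoning is shared. If your forks are slower, more chromosomes will be partly copied than the spreadsheet allows, and sound clones will appear to carry extra inserts.

For Nitrosomonas this is only a suspicion, but slow growth cannot dismiss it. A bacterium doubling every 44 hours can give 1.3–1.7 for one copy in this arrangement, probably because of replication.

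So first reassay the same DNA against a single-copy gene within 10 kb of the insert, outside the homology arms and absent from the vector. Also measure that neighbour against the terminus in the clones and in stage-matched wild type. Insert/neighbour near 1, with similarly raised neighbour/terminus ratios in both, would support one copy. Look for vector backbone if insert/neighbour repeatedly exceeds the wild-type ratio of native site to neighbour.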